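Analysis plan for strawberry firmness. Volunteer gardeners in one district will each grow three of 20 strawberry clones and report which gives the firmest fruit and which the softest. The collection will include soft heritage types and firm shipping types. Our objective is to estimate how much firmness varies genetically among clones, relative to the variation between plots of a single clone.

We will measure firmness with a penetrometer unless we can recruit well over 30 gardens per clone, possibly over 100. About 30 would serve for a genetic standard deviation (SD) under twice the residual SD, but this collection could exceed that.

From roughly that ratio upward, fitting clone means to thinly replicated ranks and then pooling them by precision tends to give too small an SD, even when the order is convincing. A likely reason is that clones that almost always come first or last receive enormous variances and hardly count.

The evidence comes from simulations of a normally distributed trait in one environment, with 20 varieties in sets of three, so we will test our own allocation. At ratios of one, two, three and four, we will generate at least 30 datasets each, analyze them as values and as ranks, and log failed fits.

If both analyses miss the true SD, we will revise the design and model. If only ranks run low or often fail, we will use the penetrometer. If both succeed with few failures, we will accept gardeners' rankings.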